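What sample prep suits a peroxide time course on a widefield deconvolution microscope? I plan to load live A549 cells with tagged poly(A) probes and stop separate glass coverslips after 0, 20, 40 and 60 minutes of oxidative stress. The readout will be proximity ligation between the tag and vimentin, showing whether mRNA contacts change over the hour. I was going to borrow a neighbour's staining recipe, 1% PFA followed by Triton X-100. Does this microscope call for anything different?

The microscope needs nothing special, but change the fixative. For this pair in A549 cells, 1% PFA and Triton give fewer puncta per probe volume than methanol and acetone, and making up the PFA in the microtubule-stabilizing buffer BRB80 does not close the gap. Deconvolution cannot recover puncta that never formed. Ordinary images won't warn you either, because vimentin staining and probe volume look much the same both ways.

1. Deliver the probes and let the cells recover in growth medium for 15 minutes. Stagger the peroxide additions so that every coverslip is fixed at the same interval after delivery.
2. Fix in methanol for 10 minutes and permeabilize in acetone for 2 minutes, conventionally at −20 °C. Use glass containers, since acetone attacks polystyrene.
3. Rinse in PBS, block, and add anti-vimentin and anti-tag antibodies. A 1:1000 dilution of each is one workable choice.
4. Add the ligation assay's secondary probes, then ligate and amplify according to the kit instructions.
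5. Include cells given untagged probes, and cells treated with 6 mM acrylamide for 4 hours to depolymerize vimentin. Both should be nearly blank.
6. Collect stacks through whole cells, deconvolve them with the same settings, and divide each cell's puncta by its probe volume.

Is the larger count closer to what was in the living cell? My guess is that neither count is an exact census. PFA could disrupt contacts or obscure them, while solvents could let reagents in more easily or drop RNA onto neighbouring filaments. For a time course, you need a usable signal and the same treatment at every point.

Process the whole series in methanol and acetone, and express each time point relative to the unstressed cells.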